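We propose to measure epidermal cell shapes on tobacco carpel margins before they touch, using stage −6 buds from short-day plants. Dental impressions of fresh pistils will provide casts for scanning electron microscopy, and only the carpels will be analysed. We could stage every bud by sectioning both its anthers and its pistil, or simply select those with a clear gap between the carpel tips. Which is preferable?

Shrinkage during fixation is no concern, since the impressions come from fresh tissue. I did pause over the use of a long-lasting feature to name a stage, because such a feature can conceal progress elsewhere. Under short days, tobacco anthers gain an inner tapetum about two days before the carpels fuse, so anther work requires scoring each organ separately against pistil length or age.

That error, however, needs an inference from one organ to another, and this proposal makes none. You want margins that have not touched, and a visible gap establishes that directly, whatever the anthers contain. Select by the gap, take the impressions and measure the cells, without sectioning for stage.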